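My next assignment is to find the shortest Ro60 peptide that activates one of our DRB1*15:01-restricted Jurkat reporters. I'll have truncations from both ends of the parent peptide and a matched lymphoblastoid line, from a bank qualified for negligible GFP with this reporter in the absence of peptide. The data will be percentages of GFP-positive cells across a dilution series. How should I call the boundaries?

The natural rule is to call a peptide active when it lifts GFP above the no-peptide wells. Before adopting it, I should think about when that rule fails. A Ro60 reporter can fire hard on unloaded monocyte-derived dendritic cells, in an HLA-DR-dependent way, leaving little room for added antigen to show. My presenters, though, are lymphoblastoid cells qualified as quiet with this reporter. Even a TCR that fires on dendritic cells can be mapped on a line like that, so the ordinary rule holds.

First, I'll make matching dilution series of the parent and every truncation, keeping the solvent concentration constant. A single high dose could conceal a real loss of potency.

Second, I'll add the peptides to equal numbers of lymphoblastoid cells in replicate wells. Each plate will carry solvent-only wells, an unrelated peptide, reporter alone and an irrelevant TCR. The parent peptide serves as the positive control.

Third, I'll include parent-peptide wells with anti-HLA-DR or isotype at 10 µg/mL to confirm that the response uses HLA-DR.

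Fourth, I'll add 50,000 reporters per well, culture overnight and measure GFP, gating on live reporters so that the B cells don't dilute the percentage. If a negative control responds, the parent fails or blockade has no effect, I'll fix that before reading the series.

Finally, I'll plot each curve against the solvent background and find where trimming from either end makes the response fall away. Those positions suggest a minimal peptide, which I'll test directly.

This question needs no additional presenting cells or immune complexes. I'll thaw the lymphoblastoid line and map by rise over background.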